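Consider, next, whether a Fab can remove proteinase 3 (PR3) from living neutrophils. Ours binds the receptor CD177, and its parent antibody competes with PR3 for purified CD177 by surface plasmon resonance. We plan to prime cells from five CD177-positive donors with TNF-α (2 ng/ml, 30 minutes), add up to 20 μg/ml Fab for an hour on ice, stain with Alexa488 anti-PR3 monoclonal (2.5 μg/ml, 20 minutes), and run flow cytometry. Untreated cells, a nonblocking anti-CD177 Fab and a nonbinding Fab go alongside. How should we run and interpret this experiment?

We should run it as planned and read a dose-dependent fall in PR3 staining, absent with both control Fabs, as removal of PR3 from the surface. We titrate up to 20 μg/ml (roughly 400 nM), wash, stain in the cold and gate on live single neutrophils. Because CD177 is usually confined to a subset, we compare the median fluorescence of that subset with each donor's untreated cells.

Could the Fab simply hide the epitope from the detection antibody? It binds CD177, so it would have to sit on the receptor right beside PR3 that stayed attached. The competition on purified CD177 argues against such joint occupancy, making masking an unlikely explanation. The nonblocking Fab shows whether merely occupying CD177 affects staining, the nonbinding Fab covers added protein, and ice suppresses internalisation and fresh degranulation.

We need not expect staining to reach zero, since some PR3 binds the membrane independently of CD177. A consistent drop across the five donors would support the conclusion that our Fab displaces receptor-bound PR3 from living cells.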